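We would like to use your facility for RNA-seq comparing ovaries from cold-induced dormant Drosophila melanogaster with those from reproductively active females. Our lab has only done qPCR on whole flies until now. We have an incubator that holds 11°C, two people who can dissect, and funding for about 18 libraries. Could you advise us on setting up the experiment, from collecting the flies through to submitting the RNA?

I'd use three groups of six biological replicates: dormant females, age-matched active females at 25°C, and young females with previtellogenic ovaries. The third group matters because active ovaries are dominated by late egg chambers, so many differences will simply reflect stage. If temperature effects interest you more, substitute females rewarmed for a day after dormancy.

Rear one genotype at controlled density and collect virgins within six hours of eclosion. Hold the dormant group for three weeks at 11°C on 10L:14D, keeping controls virgin on the same photoperiod with yeasted food. Dissect the young group on collection. Each replicate should come from separate bottles.

Arrest tends to be deepest near three weeks, since many females make yolk early on and again later despite the cold. The timing may differ in your strain, so score about 40 females each at two, three, four and six weeks beforehand, and harvest at the age with the fewest yolky ovaries.

Pilot the extraction first, since dormant ovaries yield little RNA. Start with 30 to 50 pairs per dormant or young sample and 5 to 10 per active sample. Dissect in cold PBS at a fixed time of day, excluding and counting yolky ovaries in the dormant group. Balance groups across dissectors and days, homogenise in TRIzol within 20 minutes, and store at -80°C.

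Extract in mixed batches with a small-elution column and DNase. Aim for at least 200 ng by Qubit, submitted on dry ice with a sample sheet. Judge integrity from the trace, because insect 28S rRNA splits and makes RIN misleading.

I'd request stranded poly(A) libraries at 25 million read pairs each. Send us your pilot yields first, and if they're low, we can discuss a low-input preparation for all samples.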